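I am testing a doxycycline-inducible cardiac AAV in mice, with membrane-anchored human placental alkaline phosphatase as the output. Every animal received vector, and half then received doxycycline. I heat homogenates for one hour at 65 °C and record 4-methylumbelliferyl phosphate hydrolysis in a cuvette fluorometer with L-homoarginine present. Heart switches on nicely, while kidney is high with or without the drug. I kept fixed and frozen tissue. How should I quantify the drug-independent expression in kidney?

You first need mice that never received vector. Mouse kidney can show strong endogenous phosphatase activity even after your heat step and inhibitor, and that would look exactly like expression that ignores doxycycline. Both of your groups carry the construct, so comparing them cannot separate the two explanations. Reading the reaction in a cuvette does not change this.

1. Inject several mice of the same strain, sex and age with vehicle. Process all their organs alongside samples from both vector groups. The evidence for this background comes from small groups of male C57BL/6 mice and gives no usable magnitude, so you must measure your own.

2. Convert each fluorescence slope to an enzyme amount with placental phosphatase standards, and normalize to protein.

3. For each organ, calculate basal expression as the uninduced mean minus the vehicle mean. Do the same for the induced group, and give both differences confidence intervals. A wide kidney interval means that weak expression could be hidden.

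4. Stain fixed organs, whole and in sections, including vehicle tissue and a known positive such as induced heart.

5. Judge kidney from both readouts. If all three groups read similarly high and staining is negative, assign the activity to background and explain its exclusion. Report renal leak only if there is an excess over vehicle supported by staining or reporter mRNA.

6. Test silent organs, especially liver, for vector genomes by qPCR. Silence after induction supports promoter restriction only where the vector arrived. Confine that claim to your capsid, route and dose.

If you cannot add the controls, say that kidney activity was high but could not be assigned to the reporter, leaving renal expression unresolved. Any signal in an organ whose vehicle controls read low still deserves to be taken seriously.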